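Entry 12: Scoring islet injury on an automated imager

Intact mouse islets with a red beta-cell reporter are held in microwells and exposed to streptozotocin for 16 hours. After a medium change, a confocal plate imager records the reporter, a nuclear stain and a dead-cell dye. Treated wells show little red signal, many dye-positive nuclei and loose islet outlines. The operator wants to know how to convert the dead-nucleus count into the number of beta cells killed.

Such images arise when cells die, lose their reporter and detach. A dead nucleus could belong to any cell type, and the medium change removes some altogether. Scoring them all as beta cells assumes a selectivity that is easily lost. Expect it near 1 mM, but expect almost all islet cells to die at 1.5 mM. Loose outlines are a warning.

Remedy:

1. Repeat with vehicle and 0.5, 1.0 and 1.5 mM fresh drug. These starting points have limited support and need local confirmation.
2. Add stains without removing medium, and image the full well, including shed cells. If islet cores cannot be resolved, disperse the islets and pool them with their medium.
3. Count living reporter-positive cells, living reporter-negative cells and all dead cells.
4. Express each living group as a percentage of all three, then divide by its vehicle percentage. Check that total counts are comparable.

One minus the beta-cell ratio estimates the fraction of beta cells killed. Call the injury selective only when the non-beta ratio stays near one. If both ratios drop, reduce the dose.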